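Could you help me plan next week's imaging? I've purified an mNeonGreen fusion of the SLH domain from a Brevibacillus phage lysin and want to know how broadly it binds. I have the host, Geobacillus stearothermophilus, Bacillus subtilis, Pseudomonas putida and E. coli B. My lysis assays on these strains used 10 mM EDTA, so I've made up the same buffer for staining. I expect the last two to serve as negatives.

Most people would stain everything in that buffer to give the probe equal access. That can shrink the apparent range, because the lipopolysaccharide and S-layers that EDTA disturbs may be where the probe binds. Your two expected negatives need untreated samples as much as the others do.

Wash exponential-phase cells of all five strains and set up two tubes each, one with 10 mM EDTA and one without. Start with about 0.16 µM fusion in 50 mM Tris-HCl, pH 7.4. After an hour at 37°C, wash twice and image, ignoring anything that looks broken in phase contrast. Run free mNeonGreen too, plus an alanine substitution of the conserved binding-motif arginine once you've confirmed that it eliminates host labeling.

Build your range from the EDTA-free tubes, keeping any strain that loses signal on treatment. Reserve "no detectable binding" for strains that are dark twice. These losses are documented only narrowly, so your domain may behave differently.

Don't settle doubtful calls with your lysis data, because a lysin can kill cells its domain doesn't label and spare cells it does.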